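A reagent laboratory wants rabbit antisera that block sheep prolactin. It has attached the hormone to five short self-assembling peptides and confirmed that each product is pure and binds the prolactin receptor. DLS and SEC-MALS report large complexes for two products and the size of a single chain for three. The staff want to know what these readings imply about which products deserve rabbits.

Consider the simplest association, in which two monomers form a dimer. At equilibrium, [dimer] = [monomer]²/Kd, so [dimer]/[monomer] = [monomer]/Kd. Far below Kd, almost everything is monomeric, and a sizing column dilutes the sample further. A monomer reading therefore cannot exclude association in crowded tissue, and it says nothing about interactions with immune cells. These mechanisms are unproven, but apparent monomers can be substantially better immunogens than unfused antigen. It follows that some should get rabbits.

On a receptor-coated surface, even a few oligomers can hold on through multiple contacts. Simple dissociation follows R = R0 exp(−koff t), where R0 is the starting response, so ln(R/R0) against time has slope −koff. Avidity makes that slope shallower. Compare equimolar fusion and unfused hormone over fifteen minutes, about six times, to separate slight slowing from scatter.

Lymph node signal reflects both arrival and clearance, so follow any retention comparison for at least 72 hours.

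Neither hint is an established predictor. Test both against blocking titers, using unfused prolactin at matched dose and adjuvant as the control.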